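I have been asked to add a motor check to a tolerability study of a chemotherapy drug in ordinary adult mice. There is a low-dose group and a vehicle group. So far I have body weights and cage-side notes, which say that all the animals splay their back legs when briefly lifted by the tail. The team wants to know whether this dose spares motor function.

A mouse with slight nerve damage can hold a normal splay for a minute or two before its legs drift inward, whereas most healthy mice keep theirs apart for six minutes. Those cage-side notes therefore argue only against a severe deficit.

I need approval for a single unbroken six-minute suspension per animal. I will film from the belly side, use a fixed support and take down any mouse in distress. With treatment labels hidden, I will measure the angle between the hindlimbs during minutes 1–2 and 4–5. My main comparison will be the later angle in drug versus vehicle, with one value per mouse. I cannot assume several quick lifts would do, since resting might erase the effect.

This timing comes from one inherited neuropathy model and may not transfer to drug injury, so I will plot every minute and check that the vehicle group stays open. Narrowing would need support from rotarod and nerve conduction. If there is none, I will report normal posture through six minutes, which still leaves neuropathy possible.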